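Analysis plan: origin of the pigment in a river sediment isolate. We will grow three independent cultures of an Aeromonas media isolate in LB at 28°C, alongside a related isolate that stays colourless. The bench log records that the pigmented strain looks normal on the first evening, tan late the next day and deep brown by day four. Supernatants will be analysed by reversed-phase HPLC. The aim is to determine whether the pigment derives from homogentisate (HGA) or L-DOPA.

The natural first choice would be to sample while the broth is darkening fastest. However, colour lags behind free HGA, most of which may be gone half a day after browning begins.

Our primary sample will therefore be taken at each flask's first visible colour. A pilot culture will locate this onset by the absorbance of filtered supernatant at 400 nm. Because the timing evidence rests mainly on one strain, we will also sample every 6 h from 12 h before the expected onset to 12 h after it. The colourless relative will be sampled in parallel.

Samples will be cleared immediately, acidified with 100 µL of glacial acetic acid per mL, cleared again and stored at −20°C. We will monitor HGA at 290 nm and L-DOPA at 260–280 nm, confirming peaks by spiking.

HGA found around onset only in the pigmented strain will support pyomelanin. Its absence from later samples will not count against that conclusion. L-DOPA alone will not establish DOPA-melanin, since unpigmented cultures can contain it.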